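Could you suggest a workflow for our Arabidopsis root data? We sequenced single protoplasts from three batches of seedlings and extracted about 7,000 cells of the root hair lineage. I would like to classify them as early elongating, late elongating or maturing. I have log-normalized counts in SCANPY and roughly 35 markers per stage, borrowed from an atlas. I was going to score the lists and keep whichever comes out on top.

Gene expression is heavily skewed, so the most abundant few percent of genes span an enormous range. SCANPY puts them all in one of its 25 control bins. A marker near the bottom of that bin has too much subtracted, while one near the top has too little. Each stage's list thus acquires a built-in advantage or handicap, and one stage can swallow its neighbors even if their markers are entirely different.

Use Adjusted Neighborhood Scoring from the outset, because it fits the controls to each marker.

1. Keep the hair lineage cells from all three batches together, so that they share controls, and rank every gene by its average log-normalized value.
2. Choose a window of 100 genes and exclude markers in the top 50, which have no suitable match. If a list becomes very short, add markers or shrink the window, keeping the exclusion at half its size.
3. Working on one stage at a time, remove its markers from the ranking. Slide the window along the rest, recording the average of the gene means at each position.
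4. Give each marker the window whose average lies closest to its own. Take the most care here, as this makes the stages comparable.
5. Within each cell, subtract the controls' mean expression from each marker's value and average those differences. Assign the stage with the greatest result.

Expect each score to center near zero across your cells. Be suspicious if one stage leads in every independently identified group. Borrowed markers may transfer poorly, so if you can get reference labels, compare your calls with ten-fold cross-validated logistic regression on the three scores, using balanced accuracy. A big advantage for regression indicates unequal scales, whereas two poor results indicate uninformative markers.

Finally, root development is gradual, so use the scores themselves to describe transitions. They are relative to the cells you captured and cannot show that all three stages survived protoplasting.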